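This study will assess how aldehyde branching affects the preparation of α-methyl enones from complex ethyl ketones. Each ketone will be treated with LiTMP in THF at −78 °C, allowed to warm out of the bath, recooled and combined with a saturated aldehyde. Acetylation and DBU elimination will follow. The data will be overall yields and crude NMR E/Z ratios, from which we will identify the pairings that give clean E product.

The uncontrolled warming could produce Z alkene that we would wrongly blame on branching. For such ketones, enolization above −30 °C gives around 3:1 E/Z after elimination, whereas stopping at −50 °C gives excellent E selectivity. We will therefore log internal temperature and warm only to −50 °C. Since precedent is sparse, each pairing will also have a small companion run, identical except for enolization above −30 °C, assessed as crude enone. Pairings will be ranked on their cold runs, and wherever warming raises Z, all later batches will stay cold.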